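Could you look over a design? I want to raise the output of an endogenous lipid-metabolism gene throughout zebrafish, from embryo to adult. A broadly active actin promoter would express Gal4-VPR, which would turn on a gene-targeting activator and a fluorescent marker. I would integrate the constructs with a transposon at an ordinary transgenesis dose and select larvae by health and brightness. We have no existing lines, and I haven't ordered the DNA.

I'd order QF-VPR, with QUAS on the downstream cassette. With the ubiquitin B promoter and Tol2, Gal4-VPR kills essentially all zebrafish embryos at only 15 pg of plasmid, so extra injections get you nowhere. Most survive QF-VPR, which activates about as well early on. My bet is that your actin promoter would run into similar trouble, and changing the design now costs very little.

To find out, inject both drivers under your promoter at 15 pg and your usual dose, with transposase and matching reporters. Don't omit the enzyme, because plasmid alone hides the toxicity. Add a frameshifted driver to account for injection damage, and watch health and fluorescence through day five. Stay clear of very large doses, which make QF-VPR somewhat harmful too.

Once you have lines, measure both marker brightness and your gene's transcript, as a viable ubiquitous driver can be too feeble. If yours is, my first try would be heat-shock QF-VPR. For now, make QF-VPR the main build.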